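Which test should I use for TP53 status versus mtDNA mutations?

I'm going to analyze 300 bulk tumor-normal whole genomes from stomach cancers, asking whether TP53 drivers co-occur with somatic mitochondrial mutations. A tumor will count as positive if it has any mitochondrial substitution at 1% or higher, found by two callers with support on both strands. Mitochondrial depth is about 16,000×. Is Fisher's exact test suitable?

Mitochondrial calls from bulk tumor genomes can contain too many T>G substitutions when taken down to 1%, while those above 5% show the expected spectrum. Depth, a matched normal and filters like yours do not prevent this. The source is unsettled, but if it is technical, a single such call would move a negative tumor into your positive column. Fisher's test cannot repair a misclassified table.

So define a positive tumor as having at least one passing mutation above 5%, with less than 1% in its normal.

If you want to include 1–5% calls, pool them and plot their spectrum by strand beside that of the higher calls. Look for C>T on the heavy strand and T>C on the light strand, and plot the control region separately, since its bias is reversed. A match lets you lower the cutoff, with key calls confirmed in an independent library. Added T>G, lost strand bias or no usable comparison means staying at 5%.

Then run Fisher's test on the two-by-two table, and report the association together with the heteroplasmy threshold that defined it.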